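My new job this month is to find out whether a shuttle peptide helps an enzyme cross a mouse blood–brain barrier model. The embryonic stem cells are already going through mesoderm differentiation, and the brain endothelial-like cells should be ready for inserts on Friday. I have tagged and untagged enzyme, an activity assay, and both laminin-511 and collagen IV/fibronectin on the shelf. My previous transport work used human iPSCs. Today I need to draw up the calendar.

My habit would put transport on Sunday, but these mouse cells will still be leaky then, and both enzymes could slip through alike. They need about a week, so I will pencil in the following Friday and arrange daily feeding with retinoic acid, including the weekend. I will coat with collagen IV/fibronectin, since I can expect only about half the resistance on laminin-511. A low Monday reading is no reason to discard anything. I should see resistance level off around 350–400 Ω·cm², and I will let my own plateau fix the date within days 5–10.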